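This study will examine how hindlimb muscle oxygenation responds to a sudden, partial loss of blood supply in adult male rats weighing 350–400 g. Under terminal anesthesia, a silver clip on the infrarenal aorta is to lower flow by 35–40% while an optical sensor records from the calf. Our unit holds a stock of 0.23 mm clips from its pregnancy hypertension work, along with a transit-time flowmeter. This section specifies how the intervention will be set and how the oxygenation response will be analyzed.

The gap will be established in pilot males before any experimental recordings begin. The stock clips are unsuitable. Although the pregnancy model is commonly said to lower perfusion by 40%, a 0.23 mm gap leaves only about a sixth of distal aortic flow, or less, when first applied to a dam of this weight. Using it would risk turning our experiment into one on near occlusion.

The target is defined as a 35–40% fall in volume flow through the distal aorta during the first five minutes after clipping. Figures for perfusion pressure, or for tissue flow days later, will not be used to select a clip.

We will prepare gaps of 0.38, 0.43 and 0.48 mm and try 0.43 mm first. That starting value rests on limited, older calibration work and may not transfer to males, so our own readings will decide the matter.

In each pilot animal, the probe will sit downstream of the clip site, between the renal arteries and the iliac bifurcation. With anesthesia held steady, we will record ten minutes of baseline and five minutes with the clip in place. Using the mean of each period, we will calculate:

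Reduction (%) = 100 × (1 − clipped flow / baseline flow).

A result above 40% calls for a wider gap, and one below 35% calls for a narrower gap. Adjustments will be small because flow does not change in proportion to the opening. Calibration will be repeated for any new weight range or clip design.

The primary outcome will be each rat's change in calf oxygenation over the same periods, summarized as a mean with a 95% confidence interval. We will report the final gap and the measured flow reductions alongside it.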